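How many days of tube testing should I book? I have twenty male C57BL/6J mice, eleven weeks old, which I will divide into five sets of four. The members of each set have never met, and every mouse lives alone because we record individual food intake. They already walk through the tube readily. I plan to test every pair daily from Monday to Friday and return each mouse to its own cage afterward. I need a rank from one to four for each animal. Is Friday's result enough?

The usual plan is to repeat tube contests until winner and loser effects fix the order, but that expectation comes from cagemates, who already have relationships. With strangers that meet only in the tube, expect winners to keep reversing through the week. A brief contest probably offers too little territorial interaction to establish dominance, so Friday's ranks could be largely noise. Book time for home-cage encounters first.

1. Make up each set from different litters, within two weeks of age and about two grams. Keep them singly housed for five to seven days beforehand and throughout.
2. Run a resident-intruder round robin, which is the essential change. Under dim red light, each pair meets for 30 to 60 minutes, once in each mouse's cage. That makes n(n−1) encounters, or twelve per set over about six days.
3. Time fleeing, avoidance, curling up and upright fending. Calculate A/(A+B), where A is one mouse's defensive time and B is his opponent's. Higher shares predict lower rank better than raw times do. Don't rely on attacks, or on weight in matched sets.
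4. Run two tube round robins daily for at least seven days, reversing the animals' order in the second.
5. Track Elo ratings, which move most after upsets. Score stability between round robins from zero (all ranks change) to one (none do). Count each pair's consecutive repeated outcomes, capping at four and resetting to zero on reversal. Compare both scores with simulated coin-flip contests.
6. Accept ranks once they hold for at least four round robins. Expect the top mouse to be steadiest, while the bottom one may still move.

This rests on C57BL/6J males in one laboratory, and other labs' results are mixed, so check reversal rates in your own sets. To separate the encounters' effect from tube practice, add time-matched tube-only sets.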